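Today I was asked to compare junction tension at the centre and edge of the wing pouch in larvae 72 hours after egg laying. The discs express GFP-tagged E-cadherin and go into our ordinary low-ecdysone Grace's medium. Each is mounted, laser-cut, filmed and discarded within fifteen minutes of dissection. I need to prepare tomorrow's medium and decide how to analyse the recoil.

Discs this young make me think of adenosine deaminase. Over many hours in this medium their growth can fade, possibly through extracellular adenosine, and for a long movie I would add about 8.3 ng/ml. But mine are finished within fifteen minutes, and I am not asking them to sustain growth. I'll make the ordinary medium without it. I will track the two vertices flanking each cut, calculate their initial separation speed, and compare centre with edge, treating each disc as the biological replicate.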